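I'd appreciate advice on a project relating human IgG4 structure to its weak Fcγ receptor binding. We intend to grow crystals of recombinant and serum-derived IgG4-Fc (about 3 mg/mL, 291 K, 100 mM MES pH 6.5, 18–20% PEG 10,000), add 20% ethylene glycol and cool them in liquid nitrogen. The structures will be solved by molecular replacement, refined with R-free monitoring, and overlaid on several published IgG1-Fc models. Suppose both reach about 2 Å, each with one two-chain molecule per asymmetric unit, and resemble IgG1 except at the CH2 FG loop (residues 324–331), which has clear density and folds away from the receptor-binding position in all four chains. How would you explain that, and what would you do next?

Your density will show the dominant ordered conformation in a cooled crystal, so I would first ask whether neighbouring molecules put the loop there. If both crystals share a lattice, four chains represent only two packing environments. Still, both would have to impose the same displacement. If IgG4 had no preference of its own, I would expect IgG1-like, variable or disordered loops. Cooling and ethylene glycol could enrich one existing state, but that mainly limits claims of rigidity, since cooled IgG1 crystals generally retain the receptor-binding conformation.

There is also a direct sequence explanation. IgG4 has Gly327, Ser330 and Ser331 where IgG1 has Ala, Ala and Pro. Gaining glycine and losing proline frees the backbone, allowing Pro329 to move away from where it slots between two receptor tryptophans.

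I would read this as a real, sequence-driven loop preference that probably contributes to weak binding, alongside lower-hinge Phe234. The loop need not be locked, since IgG4 still binds FcγRI. Next, inspect symmetry contacts and omit maps, then make reciprocal swaps at 327 and 331, singly and together, and measure receptor affinity with matched glycosylation. I would expect partial recovery in IgG4 and weakening in IgG1. Room-temperature diffraction would help show whether both conformations are accessible.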